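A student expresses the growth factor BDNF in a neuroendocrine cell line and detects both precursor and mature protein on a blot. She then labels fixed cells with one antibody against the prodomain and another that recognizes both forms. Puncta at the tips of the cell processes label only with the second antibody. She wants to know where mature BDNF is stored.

**Question 1. Do her results place mature BDNF in the tips?**

They do not. Such puncta can appear even where no cleaved protein is detectable, possibly because folding or a partner conceals the prodomain. Her blot exposes epitopes by denaturation and says nothing about location.

**Question 2. Which experiment should come next?**

She should find cells whose reducing blot shows precursor without mature BDNF, then stain and image them exactly like her own. For each antibody, she calculates 100 × standard deviation / mean cytoplasmic intensity in summed stacks, along with the three-dimensional Pearson correlation with a granule marker. She compares the gap between antibodies across lines, using at least three independent cultures.

**Question 3. What may she conclude from each outcome?**

If the control shares the gap, the puncta remain unassigned and could hold mature protein, concealed precursor, or both. This would not prove concealment, since trace cleavage and off-target binding remain possible. If the gap accompanies cleavage alone, mature BDNF becomes more likely, and she should confirm it by blotting isolated granules.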